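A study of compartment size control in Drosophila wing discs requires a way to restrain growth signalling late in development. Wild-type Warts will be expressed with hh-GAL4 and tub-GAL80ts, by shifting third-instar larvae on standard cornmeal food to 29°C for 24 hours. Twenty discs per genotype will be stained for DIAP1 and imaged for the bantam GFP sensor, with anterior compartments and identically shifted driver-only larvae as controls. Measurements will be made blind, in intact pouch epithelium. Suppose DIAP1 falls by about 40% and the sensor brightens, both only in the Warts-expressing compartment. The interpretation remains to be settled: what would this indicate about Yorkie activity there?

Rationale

Warts phosphorylates Yorkie and favours its retention in the cytoplasm, which should reduce transcription of both diap1 and bantam. The direction of the sensor response needs care, because its GFP is constitutively transcribed and repressed through bantam target sites. Brighter fluorescence therefore means less bantam activity, and the two supposed changes agree with each other.

The driver is not an inert switch, since hh-GAL4 is an insertion at the hedgehog locus, and 29°C also alters growth and developmental timing. Either could affect the readouts independently of Warts. However, the driver-only larvae carry that insertion and undergo the same shift, while the anterior compartment supplies a reference within each disc. A change confined to the Warts-expressing posterior cannot reasonably be assigned to temperature, driver background or an inherent difference between compartments.

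Cell death deserves consideration because excess Warts can promote apoptosis, during which DIAP1 protein is degraded and shrinking cells may appear brighter. Measurement in intact pouch epithelium largely excludes the basally extruded corpses that would produce this artefact. A general decline in protein synthesis could also deplete the short-lived DIAP1, but would not readily increase GFP. Conversely, slower growth might concentrate GFP somewhat, yet separate artefacts would then be needed to imitate the two responses predicted from one known kinase substrate.

Timing matters mainly for magnitude. GAL80ts takes some hours to release GAL4, existing bantam must decay, and new GFP must accumulate, so 24 hours may underestimate the eventual response. That lag would weaken a signal rather than create one. Both targets also receive other regulatory inputs, so the 40% fall in DIAP1 is not a calibrated percentage of Yorkie inhibition.

The result would indicate, with high confidence, that Warts expression has reduced Yorkie transcriptional activity in the posterior compartment. The planned controls are sufficient for that reading, and the system can be taken forward as the means of restraining late growth signalling.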